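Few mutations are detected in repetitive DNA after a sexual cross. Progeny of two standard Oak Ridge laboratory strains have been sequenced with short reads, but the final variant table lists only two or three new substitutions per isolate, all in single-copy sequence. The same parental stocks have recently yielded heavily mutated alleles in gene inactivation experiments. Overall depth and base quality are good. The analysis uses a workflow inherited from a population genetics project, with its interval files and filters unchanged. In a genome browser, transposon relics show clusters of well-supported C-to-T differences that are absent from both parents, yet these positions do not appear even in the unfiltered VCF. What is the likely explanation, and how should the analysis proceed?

The inherited interval files most likely exclude repeats from variant calling. Population genetics workflows routinely mask them, which removes the main targets of repeat-induced point mutation (RIP). Your clustered, nonparental C-to-T changes look like RIP, and their absence from the unfiltered VCF places the loss at or before calling.

Intersect a few of these positions with the inclusion and exclusion files using bedtools, then call one affected region without any interval restriction. The result separates three possibilities:

- If the sites were excluded and now appear, the intervals are responsible. Repeat the calling across the whole genome.
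- If they remain absent and the reads have low mapping quality, the caller is discarding them. GATK HaplotypeCaller, for example, ignores reads below 20 by default, although a browser displays them. Lower the threshold as a diagnostic, but treat ambiguously placed calls as provisional.
- If mapping quality is good, local reassembly may be failing on dense clusters. Compare with a pileup-based caller such as bcftools.

For the full analysis, call parents and progeny jointly as haploids against the unmasked reference. Reasonable starting criteria are at least 10 reads, 90% support for the new allele, evidence on both strands, and adequate coverage without that allele in both parents. Review the downstream filters too, because SNP-cluster and minor allele frequency filters would remove the recovered mutations.

True RIP should give C-to-T or G-to-A changes, depending on strand, with a preference for CpA context. Mixed alleles in a haploid suggest reads from another repeat copy. Confirm several clusters by Sanger sequencing with primers in unique flanks, and report rates separately for repetitive and single-copy DNA, each divided by its own callable length.

Heavily mutated reads may also fail to align, so look for coverage gaps and soft clipping specific to progeny. If these are common, use long reads to assemble both parents and a few progeny, and regard the short-read counts as a lower bound.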